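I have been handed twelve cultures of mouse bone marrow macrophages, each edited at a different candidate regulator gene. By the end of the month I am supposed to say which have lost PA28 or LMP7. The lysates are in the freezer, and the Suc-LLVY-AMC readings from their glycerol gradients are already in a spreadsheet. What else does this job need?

I need PA28 and LMP7 blots on all twelve. Picking out weak peaks would be quicker, but macrophages can lose PA28α/β and keep nearly all their gradient activity. For LMP7, I cannot even predict the direction. Standard β5 takes its place, and reports disagree, for unknown reasons, on whether cleavage falls, holds or rises. So the bands will decide my calls. With findings mixed between labs, our preparation could behave differently, and I will put wild-type cells and both knockouts through it before reading anything into that spreadsheet.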